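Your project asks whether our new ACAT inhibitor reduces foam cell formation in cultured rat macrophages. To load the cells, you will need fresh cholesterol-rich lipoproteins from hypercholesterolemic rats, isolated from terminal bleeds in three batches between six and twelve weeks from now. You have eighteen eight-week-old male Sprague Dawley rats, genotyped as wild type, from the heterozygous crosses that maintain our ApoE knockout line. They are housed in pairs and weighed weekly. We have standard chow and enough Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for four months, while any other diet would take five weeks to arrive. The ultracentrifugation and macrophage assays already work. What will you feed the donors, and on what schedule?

These donors are wild type, so coming from the ApoE colony gives them no special tendency to high cholesterol. On chow they would carry mostly HDL and yield little that loads macrophages. A different diet would arrive only a week before the first possible bleed, so the practical question is how to use the Paigen diet.

Its cholic acid helps cholesterol absorption and suppresses conversion to bile acids, overcoming the rat's usual resistance. It also stresses the liver, particularly alongside cholesterol, and prolonged feeding risks inflammation, cholestasis and abnormal lipoproteins. I would expect wild-type rats to tolerate several weeks well, so that argues for limiting exposure. Starting everyone today would give the last donors twice the exposure of the first.

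Could cholate also harm your cultures? Most circulating bile acid should be left behind during flotation and dialysis, and inhibitor and vehicle wells will share each preparation anyway. The fat will contribute chylomicrons, but should also support production of the cholesterol-rich remnants you want. Mixing in chow would soften these effects at the cost of yield, with no clear need.

The diet may initially reduce appetite, and pair housing hides individual intake, but your weekly weights should reveal a struggling animal. Nine pairs also divide neatly into three batches without leaving anyone alone. The donors will differ in age, though all will be young adults.

I would feed undiluted Paigen diet freely for four weeks before each bleed, keeping the rats on chow until then. Start three pairs at each of weeks two, five and eight, and bleed them at weeks six, nine and twelve. Continue weighing, seeking veterinary advice for sustained loss, and measure plasma cholesterol after the first group's second week to confirm that it has risen. I am fairly confident this will give you healthy enough donors and three usable, comparable batches.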